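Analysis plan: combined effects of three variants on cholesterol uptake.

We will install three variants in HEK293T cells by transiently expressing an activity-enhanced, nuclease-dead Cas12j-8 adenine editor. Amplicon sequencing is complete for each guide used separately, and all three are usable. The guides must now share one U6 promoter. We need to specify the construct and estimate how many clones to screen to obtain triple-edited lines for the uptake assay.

Screening estimates will come from a cassette containing only alternating direct repeats and spacers. Although Cas12j needs RuvC for processing in vitro, this editor can use bare arrays in these cells about as well as single guides, so tRNAs and ribozymes are not prerequisites. Because evidence is limited, we will first compare the cassette with pooled single-guide plasmids at equal editor and total guide DNA, adding processing elements only if it lags. Multiplying its three editing fractions will give a rough planning figure, which pilot clones will correct for co-editing and allele number.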